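A geneticist handed a long-accepted null allele would naturally assume that it makes no protein. Yet the classic deletion of the fly engulfment receptor Draper leaves some. Neuronal pruning stays mostly normal, suggesting a second receptor, whereas a true null consistently disrupts it. When an unverified zero is trusted, leftover activity gets credited to something else.

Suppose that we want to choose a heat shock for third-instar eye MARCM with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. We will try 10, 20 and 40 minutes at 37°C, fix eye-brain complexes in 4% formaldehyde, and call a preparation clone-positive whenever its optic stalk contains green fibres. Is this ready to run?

The scoring rule treats a suppressed signal as absent, so anything left over will be attributed to the treatment. Gal80 corresponds to the trusted allele, and recombination to the imagined second receptor. Clone frequency will read high, making even an ineffective shock look successful. The likeness is only in the logic, since the mechanism here is unknown, and the remedy is anatomical recognition instead of a better allele.

Bolwig's nerve, the larval optic nerve, expresses GFP despite Tub-Gal80. Amend the plan first:

1. Examine unshocked larvae of the full genotype, expecting one green bundle through the stalk into the brain.
2. Find and exclude it in every stack. It crosses the disc but has no cell bodies there.
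3. Call a preparation positive only when axons trace to green cell bodies in the disc.
4. Confirm that preparations without labelled disc cells now score zero.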